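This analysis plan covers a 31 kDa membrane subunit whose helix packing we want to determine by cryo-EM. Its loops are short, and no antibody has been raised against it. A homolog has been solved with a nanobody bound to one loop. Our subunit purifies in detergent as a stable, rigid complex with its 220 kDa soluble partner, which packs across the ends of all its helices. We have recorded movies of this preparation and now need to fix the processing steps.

A single-particle map arises from averaging many noisy images, each assigned an orientation from the ordered mass it contains. A small protein buried in a micelle supplies too little signal for this, and a fused marker such as BRIL may bend relative to it. In that situation, it is worth grafting a relative's nanobody-binding loop onto the target and enlarging the nanobody with an anti-nanobody Fab.

Here the subunit is already held rigidly by a 220 kDa partner. That partner supplies the alignment signal, so we will process the native complex in the usual way, without engineering.

1. We will correct beam-induced motion, estimate the contrast transfer function and pick particles.

2. We will remove poor particles by 2D classification, generate initial models and classify in 3D.

3. We will refine the whole complex with independent half-sets, followed by local refinement of the membrane region if useful.

4. We will report Fourier shell correlation and local resolution, and build side chains wherever the subunit's own density supports them.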